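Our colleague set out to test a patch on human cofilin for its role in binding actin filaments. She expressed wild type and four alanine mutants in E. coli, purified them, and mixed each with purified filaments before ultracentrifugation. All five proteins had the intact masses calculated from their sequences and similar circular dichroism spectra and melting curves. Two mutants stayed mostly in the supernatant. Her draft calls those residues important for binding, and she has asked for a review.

The natural first move is to compare each mutant's pelleted fraction with wild type and read a decrease as weaker binding. Here that is correct.

That reading becomes unsafe in cells, where a substitution can increase phosphorylation at a separate inhibitory site and suppress binding indirectly. Cofilin has such a site at S3. For a cellular experiment, we would request phospho-S3 blots and each mutation paired with S3A. Her proteins, though, were made in bacteria, their masses show no added phosphate, and the mixture contains no kinase. Inhibitory phosphorylation cannot explain the difference, and double mutants are unnecessary.

She should finish the standard analysis. For each protein, she should calculate pellet divided by pellet plus supernatant, subtract the fraction that sediments without actin, and confirm that comparable amounts of actin pelleted. Repeating this over a range of concentrations will show how much binding has weakened. The spectra and melting curves already argue against misfolding. Her conclusion can stand, and she can reasonably propose the two residues as contacts.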